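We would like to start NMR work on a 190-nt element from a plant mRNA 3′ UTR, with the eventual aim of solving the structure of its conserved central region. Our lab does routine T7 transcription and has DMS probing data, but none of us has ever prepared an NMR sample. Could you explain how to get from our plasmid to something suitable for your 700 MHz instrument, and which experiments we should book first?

I'd start with unlabelled samples of the whole element and a ladder trimmed from both ends in 10-nt steps down to the central region, ideally 30 to 60 nt. At 190 nt, overlap and broad lines make structure determination very difficult, so the full RNA serves as your folding reference. Let the spectra choose the ends, since DMS-guided models can miss helices and long-range contacts. Begin each transcript with two guanosines for good yield.

Make templates by PCR from your plasmid, or from oligos for redesigned fragments. Two 2′-O-methyl residues at the reverse primer's 5′ end reduce untemplated additions. Optimise magnesium in 25 µL reactions, trying 10 to 40 mM with 4 mM of each NTP, then scale to 1 mL for screening or 5 to 10 mL for NOESY. Purify by denaturing PAGE and electroelute. Wash in a centrifugal concentrator with 1 M NaCl, then repeatedly with water, since gel contaminants give strong signals.

Fold the RNA dilute by heating to 95 °C for two minutes and cooling on ice. Exchange every sample into 10 mM sodium phosphate, pH 6.4, with 50 mM KCl, and add 5 to 10% D₂O. If noncanonical iminos are weak, use 20 mM MES, pH 6.0, throughout. Aim for 300 µL in a Shigemi tube at 0.3 to 0.5 mM, about 2 mg of a 50-mer. For the full element, 0.1 to 0.2 mM will do, and 0.05 mM for screening. Check for a single native gel band after concentrating, when dimers tend to appear.

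Book a day first for 1D imino spectra at 10 and 25 °C. Expect roughly one peak per stable Watson-Crick pair and two per G-U. Try magnesium on an aliquot, especially if your probing buffer contained it.

Look for the shortest fragment with no new peaks and all the core ones, provisionally those the smaller fragments share with the parent. Continue past failures and recombine primers for asymmetric cuts, since removing a mispairing leftover strand can restore the fold. Where neighbours go from extra peaks to missing ones, scan between them in single nucleotides, because one or two can decide it. Not every RNA has a separable core.

Then book an overnight NOESY with 150 ms mixing for the best fragment, and a day or two for the parent. If their patterns match, make a ¹⁵N-labelled fragment for HSQC and HNN-COSY to establish the pairing. You can then try closing G-C pairs and replacing dispensable arms with stable tetraloops, rechecking the spectrum and leaving ¹³C labelling until the construct is settled.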